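Dear Tomas,

A Hydra bathed in gadolinium sprouts extra actin cups, the structures its cells use to gulp fluid. Dye-filled vesicles don't detectably increase, for reasons still unknown. Anyone who used fewer animals on the strength of those cups would finish short of vesicles.

Mouse livers offer a companion case. Animals lacking Wnt secretion from their vessel lining retain some staining for the enzyme that makes carbon tetrachloride harmful, yet a dose can leave them apparently unhurt, possibly through insufficient activation. In both, a visible prerequisite promises more than the completed process delivers.

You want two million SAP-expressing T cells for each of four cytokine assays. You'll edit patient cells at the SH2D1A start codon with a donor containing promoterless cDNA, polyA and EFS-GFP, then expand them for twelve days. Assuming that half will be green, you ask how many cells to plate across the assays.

Sixteen million is the tempting answer, but it budgets from cups. Like the liver stain, GFP establishes that one ingredient is there. Whether the native promoter makes SAP from it remains open, so you could spend scarce cells on four assays of nothing.

Unlike a modest shortfall of vesicles, this may be beyond fixing with larger numbers. With your arrangement, half the cells can fluoresce while SAP is essentially absent. The evidence is sparse, but the downstream promoter may silence the native one in spite of the polyA.

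Switch to a donor with no internal promoter, in which the cDNA runs without a stop codon into P2A-GFP. SAP is then expressed normally and follows GFP. Stain a pilot, and divide eight million by its SAP-positive fraction. If that is 45%, plate about eighteen million.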